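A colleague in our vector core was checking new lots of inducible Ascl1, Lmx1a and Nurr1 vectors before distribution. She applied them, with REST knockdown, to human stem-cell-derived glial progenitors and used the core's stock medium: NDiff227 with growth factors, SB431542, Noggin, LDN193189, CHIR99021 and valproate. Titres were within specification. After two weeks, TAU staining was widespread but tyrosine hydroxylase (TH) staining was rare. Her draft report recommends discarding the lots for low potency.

Repeat the assay in B27/Neurobasal without the five cocktail components before discarding anything. In glial progenitors, the stock medium can hold TH efficiency to around a tenth of what good vectors would otherwise deliver. Both the NDiff227 base and CHIR99021 contribute. General neuronal conversion is largely spared, so this staining pattern cannot establish that the lots are weak.

Induce with 2 µg/mL doxycycline one day after transduction and maintain it. Move the cells out of glial medium on day 3, supplementing the new base with 2 ng/mL GDNF, 10 ng/mL NT-3, 2 µM LM22A-4 and 0.5 mM dibutyryl-cAMP. Run the new lots and a trusted lot in both media, on independent cell batches. This also checks the medium effect, which has not been widely replicated.

Score TH-positive cells per well and per TAU-positive neuron at day 14. Suspect the new lots if they trail the trusted one in the simpler medium. Write a separate procedure for potency tests on adult fibroblasts, which lose much of their neuronal yield without the cocktail.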